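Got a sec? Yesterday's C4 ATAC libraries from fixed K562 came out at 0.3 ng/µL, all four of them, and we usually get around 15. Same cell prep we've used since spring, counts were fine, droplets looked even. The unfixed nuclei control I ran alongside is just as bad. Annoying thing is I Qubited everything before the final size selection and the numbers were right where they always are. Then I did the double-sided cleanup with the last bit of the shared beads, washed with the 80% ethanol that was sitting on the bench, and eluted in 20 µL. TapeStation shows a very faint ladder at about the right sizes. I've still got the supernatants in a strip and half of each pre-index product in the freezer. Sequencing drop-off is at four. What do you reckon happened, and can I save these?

You most likely lost them in the final cleanup, and they're probably saveable. Normal Qubit readings beforehand clear the cells, fixation and PCR. Keep every supernatant, plus the beads if you still have them.

My first suspect is the bead dregs. If the bottle was repeatedly used without proper mixing, the remainder may bind poorly, leaving your library in the second supernatant. Next is the ethanol, which weakens on the bench and can wash DNA off. Less likely, a ratio slip left the library on the first beads, or overdrying hampered elution.

Start by adding well mixed beads from a good bottle to one second supernatant, using about one original sample volume. It already contains PEG, so that should take you comfortably past the ratio needed. Bind for ten minutes, wash twice with fresh 80% ethanol, dry briefly and elute in 20 µL. Meanwhile, elute any saved beads for five minutes at 37°C. Qubit these alongside a standard, and you'll know in half an hour.

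If the DNA is back, rescue the other three and the control, then check the TapeStation. You may recover primer dimer too, which a single 1.2× cleanup should reduce.

If it isn't, it probably left with the washes. Repeat the index PCR from your frozen material with the same sample indexes, adding one cycle if that's half your normal input, and size select with fresh reagents. Allow about two hours including QC, so if it's already past noon, start that PCR alongside the rescue. Try the new beads on some DNA ladder before trusting them with your last material.

Keep the weak libraries too. At roughly 1 to 1.5 nM, they're probably too scant for standard circularization, but four to six cycles with suitable library amplification primers could rescue them at the cost of more duplicates. Ring the facility now to ask about their minimum input and whether four can stretch.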